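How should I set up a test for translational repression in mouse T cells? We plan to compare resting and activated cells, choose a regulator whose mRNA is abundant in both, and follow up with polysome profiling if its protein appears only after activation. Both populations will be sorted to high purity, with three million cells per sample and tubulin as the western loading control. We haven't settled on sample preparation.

Contaminating cells are the usual objection to a mismatch between RNA and protein, but your sorting should deal with that.

The weaker link is that you will compare two molecules obtained by separate extractions and attribute any disagreement to biology. Whatever one extraction fails to deliver gets counted as never having existed, and a modest loss can erase a small signal altogether. If resting cells hold a little of your regulator and the lysate yields only part of it, a rise from low to high will look like an on/off switch. Tubulin won't warn you, because its recovery need not track your target's.

Even lysing straight into 4% SDS doesn't guarantee full recovery. With RGC-32 in B cell lines, including 300 mM NaCl brings out weak expression that otherwise goes unseen, possibly by breaking ionic contacts that survive the detergent. That evidence is qualitative and limited to one protein, so for yours it is a suspicion to test before booking the ultracentrifuge.

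Divide each washed population into equal pellets, and do the same with a known expresser. Lyse one in reducing sample buffer containing 4% SDS and the other in that buffer plus 300 mM NaCl, at about 50 µL per million cells. Match the sonication and heating, then load equal cell equivalents on one blot. If salt repeatedly reveals or strengthens the band, adopt it throughout and confirm the band by knockdown. If it makes no difference, keep the ordinary buffer and describe a missing band as undetectable under the conditions tested.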